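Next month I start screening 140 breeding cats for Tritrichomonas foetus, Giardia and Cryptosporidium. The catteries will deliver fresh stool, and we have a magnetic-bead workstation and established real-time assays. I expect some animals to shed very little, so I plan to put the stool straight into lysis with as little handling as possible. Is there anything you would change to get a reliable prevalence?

I would add a solvent wash, because direct loading can leave nearly every extract inhibited and hide your light shedders. Losing DNA is a reasonable worry, but it barely dissolves in this solvent.

Under a hood, vortex 100 mg of stool with 1 mL of 2:1 chloroform:methanol in compatible tubes. Centrifuge, keep every solid, and dry at 40°C for at least 10 minutes before starting your kit. You should regain about three or four cycles.

This has not been compared with bead beating. Confirm that split positives amplify no later after washing, and keep monitoring inhibition with a control spike.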